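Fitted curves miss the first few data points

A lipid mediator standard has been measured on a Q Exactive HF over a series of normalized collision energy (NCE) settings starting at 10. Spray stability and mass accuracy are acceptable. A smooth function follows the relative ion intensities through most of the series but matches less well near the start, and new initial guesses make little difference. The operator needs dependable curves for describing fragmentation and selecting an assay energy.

Find the setting at which the spectrum actually starts changing, and refit from there. Mediator intensities on this instrument are often level below roughly NCE 18. A smooth function forced through that shelf can also be distorted where the data are informative.

**Check the boundary.** Compare repeated scans at 10, 18 and 20. Agreement between the first two, within scatter, means that intermediate settings are unnecessary. Disagreement means that lower points are worth collecting. Agreement among all three puts the boundary higher.

**Fill any gaps.** Keep one setting on the shelf and concentrate the others just past it. For a boundary near 18, try 10, 18, 20, 22, 24, 27, 32 and 40. When sample is plentiful, take 15 to 20 scans at every unit from 10 to 60.

**Prepare the data.** Use a 5 ppm extraction tolerance, normalize to each scan's summed intensity, and exclude settings below the boundary. You need at least five distinct energies, counting the entire shelf once.

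**Refit each ion.** Use I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)), where E is NCE and s, δ, μ and σ govern height, shift, position and width. Require σ > 0 and E+δ > 0. Apply bounded Levenberg-Marquardt least squares across a grid of initial values, and select the lowest Akaike information criterion.

**Verify the repair.** Residuals plotted against NCE should show no drift at either end. With dense data, expect them to be under 0.1 in relative intensity, and often under 0.03.

**Restrict the output.** Quote no predictions below the boundary. Mark a crossover as unresolved when the fragment already leads on the shelf. To serve several fragments with one energy, maximize the product of their curves.

The cause of the shelf is unknown, and the evidence for 18 is narrow. Repeat the check for other masses, charges or instruments. The number does not apply to QTOF or triple quadrupole voltages.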